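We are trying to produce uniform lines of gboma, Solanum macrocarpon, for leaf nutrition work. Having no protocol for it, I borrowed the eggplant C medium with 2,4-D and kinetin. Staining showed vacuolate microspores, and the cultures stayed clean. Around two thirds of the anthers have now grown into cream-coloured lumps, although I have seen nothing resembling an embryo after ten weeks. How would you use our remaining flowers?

Lumps like these arise when cells divide without organising into embryos, a response that 2,4-D can encourage. Some come from the filament or anther wall. In eggplant, the induction medium can determine whether properly staged anthers take this route, so another identical batch would tell you little.

Split your flowers between C and a medium of 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Use three dishes of 15 anthers for each genotype on each medium. Chill the buds for 24 hours at 4 °C before sterilising, and keep the plated anthers dark at 35 °C for eight days. Then grow them at 25 °C with 16-hour days of diffuse light.

Count embryos and callus as different outcomes. Eggplant that only makes callus on C can show direct embryos within a month this way, but the evidence is slim and does not cover gboma. Let your dishes decide, and confirm microspore origin with flow cytometry and markers heterozygous in the parent.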